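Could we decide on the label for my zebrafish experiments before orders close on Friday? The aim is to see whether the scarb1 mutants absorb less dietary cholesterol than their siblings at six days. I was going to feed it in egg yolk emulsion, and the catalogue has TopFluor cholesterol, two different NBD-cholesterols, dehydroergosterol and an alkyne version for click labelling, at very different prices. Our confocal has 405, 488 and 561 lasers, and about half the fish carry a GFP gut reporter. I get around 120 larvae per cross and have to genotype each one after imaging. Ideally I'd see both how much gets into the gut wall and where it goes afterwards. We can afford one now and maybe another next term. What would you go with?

I'd buy TopFluor cholesterol and use your GFP-negative larvae. It is bright, suits your 488 laser and is established in zebrafish yolk feeds, so you can image both gut uptake and onward transport in live fish. It overlaps with GFP, so sort the larvae beforehand. Assuming a heterozygous incross, that leaves about 60, including 15 mutants and 15 wild types. Plan on three clutches.

Start with about 2.5 µg/mL probe in sonicated 5% egg yolk in embryo medium, adding it from a concentrated stock while vortexing. Feed previously unfed larvae for two hours at 28°C with gentle rocking, protected from light, then rinse well. Image the anterior gut wall soon afterwards, excluding the lumen from your measurements, and the liver and tail vessels at about 6 and 24 hours. Pilot those timings on spare fish, with a yolk-only group for autofluorescence. Keep settings fixed and house larvae in numbered wells, so genotyping afterwards blinds you for free.

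Variable eating is likely to be your biggest source of noise. Mix in a few nonabsorbable red fluorescent beads to estimate intake, and exclude empty guts before genotyping. Read the tissues together, because a brighter gut wall with dimmer vessels suggests slower export. SR-BI also clears HDL, so brighter vessels in mutants needn't mean greater absorption.

Next term, I'd get the alkyne cholesterol. Its smaller tag makes it a good check that your result isn't peculiar to the dye, and clicking on a red azide lets you use the GFP fish. It needs fixation and some optimisation, and copper can quench GFP, but I'd buy it first if you must see the reporter in the same animals.

I'd skip the others. Both NBD versions are green, bleach readily and mimic cholesterol less well, while dehydroergosterol needs UV excitation near 325 nm. 22-NBD-cholesterol can also bypass SR-BI in cultured gut cells, so it could make your mutants look normal. That varies between systems and may not hold in fish, but whichever dye you use, confirm a negative result with the alkyne. When ordering, check that you've selected free TopFluor cholesterol, as the esters have very similar names.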